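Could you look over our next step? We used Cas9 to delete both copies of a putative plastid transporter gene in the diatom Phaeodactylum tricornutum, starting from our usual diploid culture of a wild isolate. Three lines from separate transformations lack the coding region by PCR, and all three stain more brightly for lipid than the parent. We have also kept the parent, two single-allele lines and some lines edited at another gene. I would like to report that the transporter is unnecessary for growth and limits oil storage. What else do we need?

Both claims must wait for a genome-wide comparison with the parent. Editing can cause loss of heterozygosity (LOH) along a chromosome. If only those cells tolerate your deletion, every transformation will deliver them, and their newly homozygous variants could explain the oil. Your PCR cannot see this.

1. Sequence the immediate parent, all three nulls, the single-allele lines and the unrelated edits.
2. Wherever the parent is heterozygous, plot alternate reads divided by total reads. Runs shifting from 0.5 to 0 or 1 mark LOH. Examine the gene's flanks closely.
3. Calculate 2 × window depth / median nuclear depth in 500-base windows. Copy-neutral LOH stays near two, while chromosome loss gives one.
4. Compare the lines. Equally frequent LOH in controls implicates editing. LOH confined to nulls, particularly with one shared haplotype, suggests selection, although three lines can match by chance.

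If heterozygosity is intact and nothing else looks suspect, call the transporter dispensable under your conditions. If every null has large LOH, report viability in that background only, and test the lipid effect against each line's own add-back.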